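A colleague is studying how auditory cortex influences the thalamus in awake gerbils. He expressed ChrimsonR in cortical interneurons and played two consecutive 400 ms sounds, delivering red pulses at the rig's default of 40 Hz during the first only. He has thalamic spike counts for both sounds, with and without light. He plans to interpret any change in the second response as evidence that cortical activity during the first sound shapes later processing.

This interpretation assumes that cortex was working again when the second sound arrived, which thalamic counts cannot establish. Fast interneuron stimulation can leave suppression that far outlasts channel closing and synaptic decay. An altered second response might simply reflect cortical feedback that was still missing. Fading the light out addresses rebound but would not necessarily remove this ambiguity.

He should record in the cortex of awake gerbils at the same time after injection. Using 2 ms, 2 mW pulses, he should present 400 ms trains at 5, 10, 20 and 40 Hz, with about 20 repetitions, 4 s of baseline and several seconds of follow-up. For inhibited units, he needs the fractional drop in firing, (baseline − train) / baseline, along with any spiking between pulses and the delay until activity normalizes.

The sound experiment should then use the lowest rate that gives nearly complete silence and recovers before most of the second sound has played. About 10 Hz can suffice in mouse motor cortex, but that evidence is narrow and may not carry over to gerbils. If suppression persists after 40 Hz, his existing sessions need repeating.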